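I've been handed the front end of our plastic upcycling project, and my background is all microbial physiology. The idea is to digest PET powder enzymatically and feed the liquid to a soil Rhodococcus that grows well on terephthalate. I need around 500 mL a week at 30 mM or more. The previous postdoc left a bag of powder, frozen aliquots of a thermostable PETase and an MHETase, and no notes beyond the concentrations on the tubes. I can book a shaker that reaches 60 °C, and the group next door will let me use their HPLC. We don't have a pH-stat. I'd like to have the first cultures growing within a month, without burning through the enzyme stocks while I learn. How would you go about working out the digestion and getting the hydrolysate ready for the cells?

I'd work it out in 1 mL tubes, then run one weekly flask, adjusting pH by hand. You need 15 mmol of terephthalate, or 5 g of PET at about 60% conversion.

In week one, digest 5 mg of powder per tube in 100 mM sodium phosphate, pH 8. Try 1 and 3 mg PETase per gram at 50 and 60 °C, in duplicate with enzyme-free blanks. Measure terephthalate and MHET against standards at 6, 24 and 72 hours. If everything stays below 20%, test amorphous PET to distinguish crystalline powder from dead enzyme.

In week two, try the winner at 20 g/L in 25 mL, then scale to 250 mL in week three. Restore pH 8 with 2 M NaOH every couple of hours initially, then twice daily. Expect to use 5 to 15 mg of PETase weekly, so check your stocks now. The MHETase may not tolerate heat, so add it afterwards, starting at 0.5 mg/g overnight at 30 °C.

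Spin out the solids, adjust to pH 7, assay, dilute to 30 mM or more and filter sterilize. Avoid overshooting with acid, which precipitates the product. Add nitrogen, magnesium and trace elements.

In week four, compare growth on neat and half-strength hydrolysate with commercial disodium terephthalate. If only the neat hydrolysate lags, suspect salt and use less buffer.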